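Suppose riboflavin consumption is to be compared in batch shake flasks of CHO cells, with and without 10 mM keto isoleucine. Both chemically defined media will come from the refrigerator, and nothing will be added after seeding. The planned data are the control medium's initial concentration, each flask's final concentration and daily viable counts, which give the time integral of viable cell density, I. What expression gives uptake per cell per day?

Ordinarily the control's initial concentration serves for every flask, but keto isoleucine can lower riboflavin before seeding, by about two-thirds in LC-MS signal. Is the vitamin decomposing faster? That is the best bet.

Whatever is present initially must remain, enter cells or disappear chemically:

Cstart = Cend + qI + L,

where q is specific uptake and L is the concentration lost chemically, estimated from matching cell-free flasks. Hence q = (Cstart − Cend − L)/I.

Substituting the control's starting value adds a false uptake of (Ccontrol − Cstart)/I. Therefore, measure Cstart in each finished medium at seeding, using standard addition.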